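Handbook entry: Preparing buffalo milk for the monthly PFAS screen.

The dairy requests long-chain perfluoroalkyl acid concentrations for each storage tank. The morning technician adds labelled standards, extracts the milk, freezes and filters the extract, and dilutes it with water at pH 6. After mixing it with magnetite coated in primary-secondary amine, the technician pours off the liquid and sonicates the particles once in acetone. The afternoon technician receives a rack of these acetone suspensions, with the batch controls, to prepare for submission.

Trouble arises with these particles when an organic rinse is set aside as waste and a later basic eluate is analysed, because the rinse can carry away most of the PFAS. Here the fat was removed before loading, and acetone is the only solvent applied afterwards. It is already serving as the eluent, so finish the preparation normally.

1. Draw the particles aside with a magnet and transfer all the acetone, because this liquid contains the analytes.
2. Evaporate it nearly to dryness under nitrogen to concentrate the sample. No further elution is needed, since acetone releases these compounds without base.
3. Redissolve the residue in 200 µL of methanol, so that every sample has the same final volume.
4. Use polypropylene vials without PTFE liners, because fluoropolymers can contribute background.
5. Submit the blank and spiked controls alongside the samples, so that contamination and poor performance can be detected. Look for corrected recoveries of 70–120% and a relative standard deviation below 20%.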